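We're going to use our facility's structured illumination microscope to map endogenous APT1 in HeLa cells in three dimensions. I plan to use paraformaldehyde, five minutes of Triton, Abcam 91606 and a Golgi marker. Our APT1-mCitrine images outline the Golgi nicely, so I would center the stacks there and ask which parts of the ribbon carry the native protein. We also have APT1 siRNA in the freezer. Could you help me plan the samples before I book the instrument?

Settle the staining before you choose a region to image. The mCitrine tag is what produces the Golgi and plasma membrane pattern. Endogenous APT1 in HeLa cells stains mainly at mitochondria after retrieval with SDS and heat, and a Triton preparation can miss it altogether. Finer resolution cannot recover protein that the antibody has not labeled.

Findings vary from lab to lab, so prepare four kinds of coverslip: control and siRNA-treated cells, each with Triton or retrieval.

Fix them all for 20 minutes at 37°C in 3% paraformaldehyde and wash three times in PBS. Quench for 10 minutes in 50 mM ammonium chloride and wash three more times. Treat the Triton pair with 0.1% detergent for 5 minutes. Put the retrieval pair in a separate plate containing 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0 for 30 minutes, for which room temperature is a reasonable starting point. Follow with 5 minutes at 95°C, keeping the glass under liquid.

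After three washes, block everything overnight in PBS with 0.5% BSA. Add your APT1 antibody at 1:500 together with mouse anti-TOM20, and then the secondaries. Each layer needs 30 minutes at room temperature and three washes afterward.

Inspect whole cells on an ordinary confocal, holding the settings constant within each pair, and look for signal that the siRNA removes.

- If the Triton pair shows it, stay with Triton.
- If only the retrieval pair shows it, switch to retrieval.
- If both show it in different places, let fractionation decide the location.
- If neither shows it, verify expression and knockdown on a blot, then change antibody.

Then book the instrument, and collect stacks covering the whole cell with the chosen preparation and TOM20 in the second channel.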